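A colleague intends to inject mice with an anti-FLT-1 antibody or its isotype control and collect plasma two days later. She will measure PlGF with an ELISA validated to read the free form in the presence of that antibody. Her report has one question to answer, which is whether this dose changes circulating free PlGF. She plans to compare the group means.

The plan is sound. Trouble arises when an unchanged level after antibody is taken to mean that the receptor held none of the ligand. That inference needs a displacement test, since an anti-FLT-1 antibody can lower preloaded VEGF-A signal on mouse receptor plates while PlGF-2 signal persists. Her question concerns only the free concentration, and her validated assay and isotype group answer it whatever remains bound. She should go ahead and report the difference in free PlGF with its confidence interval.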